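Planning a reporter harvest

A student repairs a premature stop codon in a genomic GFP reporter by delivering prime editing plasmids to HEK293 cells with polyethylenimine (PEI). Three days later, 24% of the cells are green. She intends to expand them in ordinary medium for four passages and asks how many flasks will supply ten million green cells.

The telling detail is PEI without selection. Expect the green percentage to drop after day three, even if repair is harmless, probably because heavily transfected cells die or stall. Evidence is limited, so count every three days and budget flasks from the settled value.

To test fitness, sort green and dark cells, let them recover, and follow a 1:1 mixture for twelve days. A steady ratio implicates delivery. Improve yield with a milder reagent or an integrated, selectable editor. For integration, choose the CAG promoter over CMV, and verify editor expression before replacing a seemingly weak guide.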